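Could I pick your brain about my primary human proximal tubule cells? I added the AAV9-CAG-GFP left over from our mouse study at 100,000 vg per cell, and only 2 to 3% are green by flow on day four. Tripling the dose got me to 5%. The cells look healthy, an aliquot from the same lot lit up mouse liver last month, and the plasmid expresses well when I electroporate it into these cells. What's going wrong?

Most likely it's the capsid, and I'd switch to AAV6, which can label most cells in a human renal epithelial monolayer at your original dose. AAV9 works well in mice but is notoriously poor in cultured cells, partly because it attaches to terminal galactose, which is often masked by sialic acid. Your liver result argues against a bad lot, and the electroporation shows that the cassette works in these cells. With only 5% after tripling the dose, I wouldn't spend more vector pushing it higher.

Primary cultures vary, so pilot the same CAG-GFP in AAV6 at 10,000 and 100,000 vg per cell, with your AAV9 alongside. AAV2 and AAV-DJ are useful comparators, but expect AAV2, the usual choice for culture, to be much weaker than AAV6 here. Use early passage cells at 50 to 70% confluence, add the vector in half the usual volume of serum-free or low-serum medium for 4 to 6 hours, then top up. Read on days four and seven, gating against untransduced cells because proximal tubule cells are quite autofluorescent. Keep the lowest dose that gives enough coverage without reducing viability.

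The quickest test with the vector you already have is to treat a well with Vibrio cholerae neuraminidase, starting around 50 mU/mL for 1 to 2 hours at 37 °C, then wash and add AAV9. A clear jump over an untreated well points to poor attachment and may give you a usable workaround, although stripping sialic acid could affect your downstream assay. Don't treat the AAV6 wells, since that capsid uses sialic acid to attach.

If all the capsids do poorly, including AAV6, the next suspect is a block after entry, such as slow second-strand synthesis, which electroporated plasmid bypasses. A self-complementary vector addresses that, but you'll need a compact promoter such as CBh because full-length CAG-GFP is generally too large. Handling losses are worth checking only if this particular tube was repeatedly thawed or stored dilute, in which case compare it with an untouched aliquot.

If you simply need expression, stay with electroporation for short experiments, or use VSV-G lentivirus at an MOI of about 5 for stable expression. If the aim is to predict how AAV9 will behave in human kidney, don't treat this as a negative result, because monolayers are a poor guide to its tropism in vivo.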